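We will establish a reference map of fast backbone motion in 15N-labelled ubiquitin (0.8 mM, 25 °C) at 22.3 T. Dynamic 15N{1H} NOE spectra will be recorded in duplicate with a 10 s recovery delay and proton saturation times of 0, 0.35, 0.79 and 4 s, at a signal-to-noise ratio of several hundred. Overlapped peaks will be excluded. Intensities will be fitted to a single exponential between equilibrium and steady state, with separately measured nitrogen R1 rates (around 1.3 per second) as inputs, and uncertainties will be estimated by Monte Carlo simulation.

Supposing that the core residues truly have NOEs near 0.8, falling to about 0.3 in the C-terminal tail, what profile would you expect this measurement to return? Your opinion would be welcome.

Let's draw the curve first. Intensity starts at its equilibrium value and approaches the steady state at the nitrogen R1 rate. With R1 at 1.3 per second, the time constant is about 0.77 s, so our four points sit at 0%, 37%, 64% and 99.4% of the total change.

Are four times too few? They could be if we had to fit the rate as well, or if we stopped far short of the plateau. Here R1 is supplied, leaving two unknowns, and the first and last points measure those almost directly. Even a 5% error in R1 barely moves the plateau, shifting the fitted NOE by a few thousandths at most. With duplicates and signal-to-noise of several hundred, random error should also be a few thousandths. We would need errors of several hundredths to distort the profile meaningfully, and the core-to-tail difference is 0.5.

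Next we ask whether the zero point really represents equilibrium. Ten seconds is thirteen nitrogen time constants and ample for amide protons in protonated ubiquitin. Water recovers more slowly, with a T1 of roughly 3 s, so if it is saturated it could remain a few percent short and pass some of that deficit to rapidly exchanging amides. That might nudge exposed tail residues, but by roughly 0.01 or less, far too little to change the pattern.

So we expect the measurement to return the true profile: a plateau near 0.8 across the structured core, modest dips wherever loops are more mobile, and a fall to about 0.3 in the C-terminal tail. The practical uncertainty should be around 0.01, which we can check by comparing the duplicates with the Monte Carlo estimates. The design is suitable for the reference map as it stands.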